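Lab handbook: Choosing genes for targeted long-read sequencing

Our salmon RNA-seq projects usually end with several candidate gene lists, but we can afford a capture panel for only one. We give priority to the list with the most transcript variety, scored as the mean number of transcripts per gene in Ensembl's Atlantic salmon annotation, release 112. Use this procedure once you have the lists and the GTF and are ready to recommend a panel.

1. Tabulate transcripts per gene across the unfiltered GTF. This release stops at ten, possibly for technical reasons, so read ten as "ten or more".
2. Report each list's fraction at ten, because those genes may hide the variety you want.
3. Exclude them from every list before averaging, since their counts are ambiguous. The means then describe only genes below ten and are not corrected estimates.
4. Compare lists by rank, without those genes and then with them tied highest. If the winner changes, call the recommendation uncertain.
5. Keep them eligible for capture, because long reads could reveal omitted isoforms.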